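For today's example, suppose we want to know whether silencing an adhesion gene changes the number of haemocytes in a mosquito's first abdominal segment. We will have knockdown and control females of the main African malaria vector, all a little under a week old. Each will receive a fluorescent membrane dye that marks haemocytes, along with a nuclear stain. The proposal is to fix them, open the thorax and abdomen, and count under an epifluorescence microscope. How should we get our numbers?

Count before you open the animal. In Anopheles gambiae females labelled with CM-DiI, you see more first-segment haemocytes through the intact back than you do after dissection. Flight muscle that gets torn can absorb the dye, and the likeliest explanation is that its glow drowns out the cells beside it. You would still find some cells, so nothing would alert you. A gene that affects adhesion gives you a further worry, since cutting might also shake cells free.

So inject your labels and give the living mosquito 20 minutes at 27°C. Chill it, inject 16% formaldehyde, and take off the head, legs and wings. Turn it dorsal side up and work at 200–400×. A cell counts only if it has both labels and measures 9–18 µm across.

You may not catch every cell this way, so treat both groups identically, and check visibility if the knockdown could change cuticle colour or background fluorescence. We will compare the groups on their intact counts and leave any dissection until afterwards.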